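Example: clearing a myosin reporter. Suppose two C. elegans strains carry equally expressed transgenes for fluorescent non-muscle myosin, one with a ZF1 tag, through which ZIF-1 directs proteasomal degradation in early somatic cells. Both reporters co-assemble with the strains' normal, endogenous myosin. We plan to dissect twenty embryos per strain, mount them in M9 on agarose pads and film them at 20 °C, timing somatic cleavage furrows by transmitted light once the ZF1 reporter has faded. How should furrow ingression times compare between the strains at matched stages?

I'm timing a furrow driven by myosin, so I need to follow both kinds of myosin through the embryo. Each strain starts with maternally supplied endogenous protein plus the same amount of reporter, and these mix in filaments. In somatic cells, ZIF-1 binds the ZF1 tag and recruits a ubiquitin ligase, and the tagged chain is unfolded and digested. Some reporter remains in the germline lineage or shut inside released midbodies, but neither pool drives the furrows I'm timing.

Where does the endogenous partner go? It could be ubiquitinated while sitting beside a tagged chain, and if much of it were destroyed, furrows would slow or fail. But the ligase is positioned by the tag, and the proteasome generally extracts the ubiquitinated subunit and releases its neighbours. Myosin filaments also exchange subunits rapidly, so sharing a filament is a brief association. A chain paired directly with a reporter in a coiled coil is more exposed, and some might be lost or stranded, but endogenous homodimers remain. I would need substantial depletion to impair cleavage, and co-assembly alone gives me little reason to expect that.

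Next I ask whether losing the reporter itself matters. The ZF1 cells end up with roughly the normal endogenous supply, while the comparison cells keep that supply plus reporter. Normal myosin is sufficient for cleavage, and ingression also depends on Rho activation, actin turnover and cortical resistance, so a modest surplus should change little. Finally, transmitted light follows the membrane whether or not its myosin fluoresces, so fading cannot remove furrows from my measurement.

I expect essentially the same ingression times in both strains, comparing the same somatic blastomeres at matched stages. The ZF1 reporter should disappear while endogenous myosin continues to complete cleavage normally.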